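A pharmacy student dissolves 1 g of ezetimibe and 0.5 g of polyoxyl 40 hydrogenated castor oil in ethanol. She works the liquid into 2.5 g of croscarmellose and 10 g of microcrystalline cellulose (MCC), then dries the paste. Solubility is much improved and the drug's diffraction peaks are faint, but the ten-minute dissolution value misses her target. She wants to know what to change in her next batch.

**1. Why did her promising measurements not ensure quick release?**

Solubility describes equilibrium, and crystallinity describes the drug's solid state. Neither measures how quickly drug leaves a granule. Having MCC present during drying can itself slow or speed release relative to a dry blend.

**2. Should she add more surfactant?**

She should change the order of addition first. She should knead the solution into croscarmellose only, dry it at 40 °C for a day, sieve to about 0.3–0.85 mm and then blend in the dry MCC. With this drug, she can hope for about twice the early release. More surfactant in her original process is unlikely to help.

**3. How can she tell whether the change worked?**

She should measure early dissolution for the new batch, a dry blend and an identical composition dried with MCC, matching the granule sieve fraction. Both controls matter because findings vary among laboratories. Support for this recipe extends only to ezetimibe in a surfactant-containing buffer, so her conditions could give another ranking.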